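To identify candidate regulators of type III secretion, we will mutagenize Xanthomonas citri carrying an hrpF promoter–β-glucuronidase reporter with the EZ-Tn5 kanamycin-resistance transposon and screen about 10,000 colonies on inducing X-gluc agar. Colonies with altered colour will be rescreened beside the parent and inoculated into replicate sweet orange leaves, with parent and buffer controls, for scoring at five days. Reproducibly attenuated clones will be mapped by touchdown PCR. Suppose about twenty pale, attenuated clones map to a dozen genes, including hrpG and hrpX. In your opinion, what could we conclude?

Let's check coverage first. With 10,000 insertions across roughly 5 Mb, we get one per 500 bases, or about two per typical gene. We should hit roughly 85% of dispensable 1 kb genes, so recovering hrpG and hrpX is expected and shows that the screen works.

Could unrelated mutations explain the attenuation? EZ-Tn5 usually gives one stable insertion, because no transposase gene is delivered. If spontaneous loss of hrp regulation occurs in roughly one cell per 10,000 to 100,000, we expect at most about one such colony, against twenty recovered. Effects on downstream genes are more plausible within operons, but would still point us to a relevant locus.

We might also recover metabolic mutants that look pale and cause little disease simply because they grow poorly. Rescreening beside the parent exposes gross defects, although subtler ones could account for some hits.

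We can conclude that we have about a dozen candidate loci needed, directly or indirectly, for full hrpF reporter expression and virulence, including the two known master regulators. That meets our aim, with independent insertions in one gene giving the strongest leads. Complementation and growth-normalized reporter assays would then establish which new genes specifically regulate secretion.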